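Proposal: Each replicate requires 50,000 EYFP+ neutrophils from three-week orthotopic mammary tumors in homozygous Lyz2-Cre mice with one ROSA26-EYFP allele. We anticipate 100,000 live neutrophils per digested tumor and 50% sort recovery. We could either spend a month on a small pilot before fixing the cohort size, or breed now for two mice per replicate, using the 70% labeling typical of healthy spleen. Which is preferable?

Review: The familiar objection is that neutrophils die during handling, but you already count only live cells and allow for losing half.

The weaker number is the coverage rate, which is borrowed from another setting. How much of a population a tool reaches depends on circumstances, and one readout cannot vouch for another. When cultured cells receive several plasmids together, many that express one fail, for unknown reasons, to show all the rest, so a single marker overstates the usable cells.

Here the spleen is vouching for the tumor, and you risk running short of cells.

Run the pilot. Even homozygous Lyz2-Cre can label only about 20% of mammary tumor neutrophils, a shortfall that remains unexplained. That would give 100,000 × 0.2 × 0.5 = 10,000 cells per mouse, requiring five mice per replicate. Not every lab sees this, so measure it at three weeks. Identify neutrophils by surface markers, set the EYFP threshold on Cre-negative tumors, and use alveolar macrophages, which should be almost all positive, as the working control. Budget for five mice until your own fraction replaces 0.2.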